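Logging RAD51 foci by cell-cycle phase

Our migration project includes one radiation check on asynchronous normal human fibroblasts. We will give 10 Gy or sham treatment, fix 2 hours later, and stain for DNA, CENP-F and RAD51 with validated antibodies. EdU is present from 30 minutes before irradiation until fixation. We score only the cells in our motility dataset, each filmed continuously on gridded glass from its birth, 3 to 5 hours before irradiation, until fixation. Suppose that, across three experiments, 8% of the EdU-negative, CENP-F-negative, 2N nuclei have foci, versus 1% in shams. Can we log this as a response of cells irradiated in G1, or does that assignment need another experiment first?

RAD51 foci normally belong to S and G2, so my first suspicion is that some replicating cells have slipped into the G1 gate. That gate works when DNA content separates early from late cells, EdU catches replication, and CENP-F marks G2. Heavy irradiation can disturb those relationships, and I need to know whether it can do so on this schedule.

An early S cell has nearly 2N DNA and little CENP-F, and 10 Gy could suppress its replication. But EdU is already present for 30 minutes before the dose, so that cell would have labelled beforehand. Because EdU stays until fixation, cells entering S afterwards should also be excluded. A cell just firing its first origins might escape detection, yet at 3 to 5 hours after birth normal fibroblasts are generally still well short of S. I cannot plausibly get a seven-point excess from that sliver.

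Damaged G2 cells can also lose their markers and withdraw without dividing. That takes much longer than two hours and leaves them 4N. What about a cell irradiated in G2 or mitosis that divides and delivers damaged 2N daughters? The films exclude it directly, since every scored cell was born hours before exposure and followed until fixation.

That leaves the foci themselves. Imaging stress or lesions inherited from the mother could produce some, but the filmed shams share both and show only 1%. The antibodies are validated and the result spans three experiments. Foci would not demonstrate completed homologous recombination, but the proposed entry only assigns the phase at irradiation, for which I have independent support from cell history and staining.

I am confident in the assignment and need no further experiment. I will log RAD51 foci in 8% of tracked fibroblasts irradiated in G1, two hours after 10 Gy, versus 1% in shams.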